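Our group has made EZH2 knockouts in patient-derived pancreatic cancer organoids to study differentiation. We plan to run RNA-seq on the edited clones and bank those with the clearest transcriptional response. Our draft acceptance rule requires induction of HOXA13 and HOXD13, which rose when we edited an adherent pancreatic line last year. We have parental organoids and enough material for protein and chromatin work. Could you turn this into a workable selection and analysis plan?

The genes that respond to EZH2 loss can differ between flat and three-dimensional cultures. In mouse lung adenocarcinoma, Hox genes come on in null monolayers but stay off in tumoroids, where their promoters retain H3K27me3. Lineage genes that lose the mark respond instead. Your rule could therefore discard good knockouts. The evidence comes from one mouse model, and medium may contribute, so check the pattern in your human material.

1. Accept clones on loss of EZH2 protein and reduced global H3K27me3. Remove the HOX requirement.

2. Sequence parental and edited cells as organoids and, if feasible, as monolayers. Compare genotypes separately within each format.

3. Examine HOX counts before filtering, since some may already be expressed in pancreatic cancer. Record those silent in both genotypes as unexpressed.

4. Profile H3K27me3 in the organoids. See whether silent HOX promoters keep it, and prioritize induced genes whose peaks vanish or drop twofold or more. Look among pancreatic and other digestive-lineage genes, without assuming that the lung responder Foxp2 carries over.

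5. Restore EZH2. Active enzyme should repress methylation-dependent candidates, while a catalytically dead version should not.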